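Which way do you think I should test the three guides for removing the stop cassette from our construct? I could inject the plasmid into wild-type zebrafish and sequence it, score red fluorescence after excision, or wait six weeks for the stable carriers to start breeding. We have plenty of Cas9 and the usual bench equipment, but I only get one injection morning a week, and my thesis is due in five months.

I'd inject the plasmid now and score red fluorescence, then confirm the winner in the carriers. Sequencing whole embryos can undersell good guides because cytoplasmic plasmid probably escapes editing and swamps the signal. If you want indel rates per guide, first isolate nuclei through a sucrose cushion at 24 hours.

- Beforehand, check that each guide cuts the plasmid in vitro with Cas9, as a pass or fail test.
- In one morning, inject about 50 embryos per guide combination that flanks the cassette, plus no-guide controls for leakiness. Use 10 to 20 pg of plasmid, delivering Cas9 and guides separately to avoid cutting in the needle. Start at about twice your Cas9 and guide dose for genomic targets.
- Score at 24 to 48 hours, if your promoter is active then. PCR across the cassette from pools of ten and sequence the shorter band to confirm excision.

Plasmid rankings are rough, so if they're close or weak, retest all combinations in the carriers. That still leaves you about three months.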